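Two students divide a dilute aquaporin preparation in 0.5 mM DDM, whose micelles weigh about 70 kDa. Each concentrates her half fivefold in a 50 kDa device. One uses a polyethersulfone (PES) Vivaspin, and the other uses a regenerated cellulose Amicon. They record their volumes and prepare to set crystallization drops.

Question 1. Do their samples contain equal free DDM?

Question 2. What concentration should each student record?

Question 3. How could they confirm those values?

Detergent retention depends on the device and starting concentration, and comparing micelle mass with cutoff cannot predict it.

**Answer 1.** Probably not. Dilute DDM passes this PES unit almost freely but accumulates in the cellulose one, as it does in 30 kDa PES.

**Answer 2.** Use initial × [1 + cf × (fold concentration − 1)]. The empirical factor cf is near zero for their Vivaspin and roughly 0.6 for their Amicon, giving about 0.5 and 1.7 mM.

**Answer 3.** These factors have limited support, so each should spin buffer identically and assay feed, retentate and filtrate.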